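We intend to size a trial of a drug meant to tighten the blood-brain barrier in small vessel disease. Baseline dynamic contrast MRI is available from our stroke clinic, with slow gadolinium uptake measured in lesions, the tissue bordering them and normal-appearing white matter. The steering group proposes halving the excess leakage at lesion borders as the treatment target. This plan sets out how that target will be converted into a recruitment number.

We will first examine how much of the excess might reflect permeability. The Patlak slope, PS, also scales with vessel surface, which a barrier-tightening drug may leave unchanged. Treating the whole excess as reversible could leave the trial underpowered.

After masking out cerebrospinal fluid, we will estimate PS and plasma volume (vp) from each participant's regional mean curves. Reports conflict on whether vp is raised or reduced in and around lesions, so we will tabulate it and inspect its relationship with PS.

The central analysis will fit `PS ~ region` and `PS ~ region + vp`, each with unstructured within-participant covariance. We will report the vp coefficient and both border contrasts with confidence intervals, then calculate recruitment using half of each contrast as alternative targets.

The adjusted target will be treated as a scenario only. Diseased tissue may contain fewer, wider vessels, with more plasma per unit surface, so controlling for vp can remove a true permeability difference. If the contrast disappears, we will seek an independent surface measurement before abandoning the endpoint.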